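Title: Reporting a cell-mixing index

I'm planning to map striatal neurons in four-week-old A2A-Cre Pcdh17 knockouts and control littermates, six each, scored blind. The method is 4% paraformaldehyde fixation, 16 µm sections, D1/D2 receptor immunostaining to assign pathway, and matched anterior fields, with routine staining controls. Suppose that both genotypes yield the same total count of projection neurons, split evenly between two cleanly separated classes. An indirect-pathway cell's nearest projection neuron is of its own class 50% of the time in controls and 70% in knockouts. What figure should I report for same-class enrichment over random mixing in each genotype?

Let's start with what we physically measure, which is receptor protein around each cell body. We infer pathway from that, so if losing Pcdh17 changed D1 or D2 expression, we could mislabel cells that had never moved.

What would we see if there were no clustering at all? Loss of D2 staining should leave unassigned cells or shrink that class, while gain of the other receptor should create double-positive cells or tilt the split. We instead have the same total, an even split and two clean classes. To manufacture 70%, many cells would need to swap labels completely, in balanced numbers and in spatial patches. Random swaps would only pull us towards 50%. That makes altered marker expression an unlikely explanation.

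We should also consider that these receptors are abundant in neuropil, so a cell could borrow signal from its neighbour's processes. But enough spillover to add twenty percentage points should blur the classes and affect controls too. Our classes are distinct, and our controls sit at chance.

Now we can set the baseline. With equal class sizes and plenty of cells per field, random labelling gives a same-class nearest neighbour essentially 50% of the time. We therefore report 1.0-fold enrichment in controls (50/50), meaning no enrichment, and 1.4-fold in knockouts (70/50). The knockout figure is 40% above random expectation, or an excess of 20 percentage points, for indirect-pathway neurons in these anterior fields.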